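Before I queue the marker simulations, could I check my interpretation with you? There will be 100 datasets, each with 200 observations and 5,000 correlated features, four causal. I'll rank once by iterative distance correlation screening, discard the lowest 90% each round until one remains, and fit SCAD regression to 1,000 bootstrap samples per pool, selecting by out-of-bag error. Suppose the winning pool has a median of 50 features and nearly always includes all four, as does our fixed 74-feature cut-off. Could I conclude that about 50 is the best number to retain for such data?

It helps to write out the pools your rule produces. Discarding 90% each round gives 5,000, 500, 50, 5 and finally 1, so 50 is the only candidate between 5 and 500.

That spacing could largely decide the winner. A pool of one cannot hold four causal features, and a pool of five needs a nearly perfect ranking, which is difficult when correlated neighbours compete for the top places. Pools of 500 or 5,000 give SCAD many chances to fit noise, with only about 126 distinct observations in each bootstrap sample. Fifty could therefore win whether the real optimum were 15, 40 or 150. Halving would locate a clear optimum to within roughly a factor of two, which is often adequate given SCAD's tolerance of spare features, but tenfold steps are too wide for your claim. The 74-feature cut-off doesn't corroborate the number either, since it only shows that the causal features usually rank in the top 74. They might all be in the top 12.

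There is also leakage from ranking once on all 200 observations. The out-of-bag cases have already helped choose the features, so chance associations can appear to predict them. With 5,000 candidates, that optimism can be appreciable, and it varies with pool size, so it could change which pool wins.

So no, you couldn't conclude that about 50 is best. You could say that 50 was the typical winner among five widely spaced sizes and usually retained all four causal features. Before queuing, add sizes such as 10, 15, 25, 35, 74, 100, 150 and 250, and record the rank of the worst-ranked causal feature in each dataset. Score each size on a fresh simulated test set, then report the error curve, which may well show a broad plateau of similarly good sizes.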